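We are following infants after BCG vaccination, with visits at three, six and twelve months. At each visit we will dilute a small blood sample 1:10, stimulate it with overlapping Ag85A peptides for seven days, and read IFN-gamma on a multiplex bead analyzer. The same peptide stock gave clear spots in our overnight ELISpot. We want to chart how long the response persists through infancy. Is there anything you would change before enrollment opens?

Stimulate with low-endotoxin recombinant Ag85A at 5 µg/mL at every visit. Short peptides probably do not survive long enough in whole blood to sustain a seven-day response, so you could mistake a flat curve for absent immunity. A bead analyzer cannot recover cytokine that was never made, and your ELISpot success does not validate the longer culture. Reserve the peptides for overnight work or isolated mononuclear cells. Support for this is thin and findings conflict, so compare both formats at both durations in sensitized and unexposed adults before enrolling infants.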